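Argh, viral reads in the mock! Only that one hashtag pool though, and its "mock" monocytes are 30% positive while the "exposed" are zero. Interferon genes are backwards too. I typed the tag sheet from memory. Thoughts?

You almost certainly swapped the mock and exposed hashtags for that pool. Viral reads and interferon genes both reversing, in just one pool, is what a mistyped sheet would produce. Ambient RNA would spread across both groups, and a contaminated mock wouldn't explain the exposed cells being at zero.

Check the sheet against something written at the time, such as your notebook, tube labels or a bench photo. Then check that the feature reference pairs each hashtag name with the right barcode, since an error there looks identical. If both are right, the tubes were probably switched during staining or exposure. Genotype or sex markers can help only if the two conditions came from different donors.

If the records confirm it, correct the mapping, keep the original with a dated note, and rerun the downstream analysis. There's no need to resequence. Check every other tag you typed from memory too, because a swap between similar samples would be invisible.

If you can't confirm it independently, don't quietly relabel using viral reads or interferon genes, as those are the outcomes you're measuring. Leave the pool out of the main analysis, and show the relabelled version as a disclosed sensitivity check. Next time, photograph each antibody tube beside its sample as you stain.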